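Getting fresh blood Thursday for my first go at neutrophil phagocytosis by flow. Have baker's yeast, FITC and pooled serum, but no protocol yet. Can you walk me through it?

I'd feed opsonised FITC yeast to isolated neutrophils and quench outside fluorescence with trypan blue.

Before Thursday, boil the yeast in PBS for 30 minutes and wash. Label about 10^8 per mL with 0.1 mg/mL FITC in 0.1 M carbonate buffer, pH 9.5, for an hour in the dark. Wash until the supernatant is colourless, count and freeze aliquots. Check now that trypan blue quenches them.

On the day, isolate neutrophils from 10 mL of heparinised blood by Ficoll, dextran sedimentation and brief hypotonic lysis. Keep them in calcium-free buffer at room temperature and use promptly. Meanwhile, opsonise yeast in 50% serum for 30 minutes at 37°C and wash. The serum mustn't be heat-inactivated, as you need complement.

Mix 200,000 neutrophils with a million yeast in 200 µL HBSS with calcium and magnesium. Shake gently at 37°C for 15 and 30 minutes. Include cells alone, yeast alone, unopsonised yeast and a complete mixture on ice.

Stop with cold PBS and run unfixed, adding trypan blue to about 0.1% just beforehand. Gate neutrophils generously, since feeding increases scatter, and record percent FITC-positive and median intensity from 10,000 cells. The ice control should be nearly negative. If it isn't, suspect incomplete quenching.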